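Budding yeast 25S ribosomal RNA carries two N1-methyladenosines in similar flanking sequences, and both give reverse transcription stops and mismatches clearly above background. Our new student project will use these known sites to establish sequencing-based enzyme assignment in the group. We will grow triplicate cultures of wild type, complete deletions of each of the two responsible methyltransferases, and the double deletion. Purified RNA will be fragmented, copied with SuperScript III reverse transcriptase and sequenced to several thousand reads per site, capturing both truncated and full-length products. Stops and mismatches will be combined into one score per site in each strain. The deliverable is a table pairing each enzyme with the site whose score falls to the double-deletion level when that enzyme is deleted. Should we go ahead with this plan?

Two modifications on one RNA could interfere with each other's measurement, since a polymerase that stops at the first never reaches the second. These sites, however, are at positions 645 and 2142, about 1,500 nucleotides apart. Fragmentation puts them on separate templates, so losing one should not change how the other is read.

I next consider the combined score. The balance between stops and mismatches at N1-methyladenosine depends on the reverse transcriptase and the neighbouring bases, and some signal can be lost through rearrangement to N6-methyladenosine under hot alkaline conditions. That would matter for absolute methylation levels. Here both kinds of product are captured, both sites already read clearly above background, and each site is compared with itself across strains. With 3,000 independent reads, the standard error of a proportion is below one percentage point, so loss of a clear signal should be obvious across triplicates.

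Could the similar flanking sequences let one enzyme cover for the other? If so, neither single deletion would bring a shared site down to baseline. But the enzymes are Rrp8 for position 645 and Bmt2 for position 2142, and they act on distinct structural regions of the assembling large subunit without substituting for each other. Complete deletions also leave no residual enzyme, and established deletion strains will have diluted away any previously methylated ribosomes.

A deletion might disturb ribosome assembly and shift the other site's score slightly, while RNA structure or fragment ends might produce stops unrelated to methylation. The assignment rule copes with both. The double deletion supplies the background at each position with neither methyl group present, and a modest indirect dip would not reach that level. Each single deletion should therefore take one site to background while leaving the other clearly modified.

None of these concerns threatens the table, and I am confident this is a sound student project. Go ahead with the plan as written.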